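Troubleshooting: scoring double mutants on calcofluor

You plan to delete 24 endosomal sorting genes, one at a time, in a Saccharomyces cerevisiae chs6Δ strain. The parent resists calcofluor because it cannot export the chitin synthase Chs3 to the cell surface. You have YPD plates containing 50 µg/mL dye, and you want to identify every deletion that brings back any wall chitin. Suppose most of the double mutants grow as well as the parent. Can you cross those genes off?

Not yet. A suppressor that partly restores chitin can look fully resistant on these plates. Limited evidence also suggests that YPD with 100 µg/mL can inhibit a trafficking mutant with no extra chitin, so doubling the dose may mislead you. Retest on synthetic complete (SC) medium with 50 µg/mL, alongside YPD. SC can reveal suppressors that YPD misses, although the reason is not established.

1. Prepare buffered SC. Add 0.7 M KH2PO4, pH 7.0, to 10% of the final volume to keep the dye from precipitating.

2. Gather wild type, the parent and a known weak suppressor. In YPH499 chs6Δ, where the pattern is known, apl6Δ is the suppressor that YPD hides. Another background or recipe might need different conditions.

3. Spot matched dilutions of these controls on YPD, buffered YPD and buffered SC, each with 0, 50 and 100 µg/mL dye. Try the lowest dose that separates the weak suppressor from its parent, keeping YPD if it works.

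4. Spot the 24 mutants with the controls on both media at two or three doses, since extra plates cost little. Include dye-free plates so that general slow growth is not scored as sensitivity. Expect only partial inhibition from a weak suppressor.

5. Measure chitin when plates disagree or a conclusion matters. Grow cells to saturation in YPD and extract 35–50 mg in 500 µL of 6% KOH at 95°C for 90 minutes. Wash the pellet and resuspend it in 100 µL of pH 6.0 McIlvaine's buffer. Digest with 8 µL of 7 mg/mL chitinase at 37°C for 18 hours. Read released N-acetylglucosamine by the dimethylaminobenzaldehyde reaction at 570 nm, normalize to wild type and compare with the parent.

Cross a gene off only after it scores negative under conditions that detect your weak control, and check important negatives by measuring chitin.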